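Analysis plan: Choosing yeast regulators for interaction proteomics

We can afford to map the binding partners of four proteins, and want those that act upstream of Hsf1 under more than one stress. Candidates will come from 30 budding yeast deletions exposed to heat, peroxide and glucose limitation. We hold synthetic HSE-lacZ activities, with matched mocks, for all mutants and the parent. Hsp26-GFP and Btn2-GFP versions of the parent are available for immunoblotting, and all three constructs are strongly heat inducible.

All three constructs were validated with heat, yet two of the three conditions behind the ranking are other stresses. HSE-lacZ can follow peroxide well and glucose limitation poorly, while the native fusions can follow glucose limitation and hardly react to peroxide. A deletion cannot visibly remove a response that the reporter never showed. Ranking on lacZ alone could thus hide starvation regulators, and requiring both types to agree could leave only heat regulators. Because findings elsewhere are mixed, we will verify these preferences in our background before ranking.

1. We will first test each parental reporter under each stress at OD600 0.2-0.8. Heat will be a shift from 30°C to 42°C for 20 minutes. Peroxide doses and times will bracket 3 mM and 30 minutes, and 0.05% glucose will be compared with 2% over several hours. Mocks will undergo the same transfers.
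2. Fold induction will equal treated signal over mock signal, using activity per milligram of protein or GFP relative to actin. Starvation effects are likely to be small and will need careful replication.
3. Each stress will be assigned every reporter that responds reproducibly in the parent, with no demand for concordance. If none does, activation will be listed as undetected and the mutants as unscorable for that stress.
4. Responding promoters will be retested with mutated heat shock elements, so that we do not spend the budget on Msn2 or Yap1 effects that bypass Hsf1.
5. Assigned reporters will be built into the deletions wherever missing. Each effect will be mutant fold induction divided by parental fold induction, calculated only for assigned pairings.
6. A lost response will count once a second stress shows that the reporter functions in that mutant. That stress need not be heat. Mutants unresponsive to everything will be held for further checks.
7. Genes will be ranked by the number of responses they reproducibly impair, then by effect size, and the top four will proceed to proteomics.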